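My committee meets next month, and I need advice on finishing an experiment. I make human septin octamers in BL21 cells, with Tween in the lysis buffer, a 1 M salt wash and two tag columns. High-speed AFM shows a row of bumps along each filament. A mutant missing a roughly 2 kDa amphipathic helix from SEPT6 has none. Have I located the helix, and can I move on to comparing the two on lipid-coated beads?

You may have located something the helix carries. At about 1.2 nm³ per kDa, each helix occupies only about 2.4 nm³, which is very little material for a prominent bump. Bacterial lipid seems able to accompany septins through preparations as stringent as yours. It would line up at the helices and be missing from the mutant, just as you observe. That possibility is inferred from images and deletions, so you need to test your own tubes.

Start with your movies of both constructs without added lipid. Estimate bump volumes, allowing for the width added by the tip, and look for coalescence or flat patches about 4–5 nm high.

Put most of your month into the chemistry. Make chloroform and methanol extracts of every wild-type and mutant batch, plus buffer alone. Ask your mass spectrometry facility to search for phosphatidylethanolamine, phosphatidylglycerol and cardiolipin, and for Tween, which might also make bumps. Then assay phosphorus in the washed organic layer, leaving bound GTP and GDP behind. Use spiked lipid to correct for losses and standards to find your detection limit. Divide moles of phospholipid by moles of octamer to obtain r.

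If lipid turns up, try a CHAPS wash on the column before cutting the tag. Dialyze out the detergent, and validate the cleanup by checking that r fell and the octamers survived. Image again. If the bumps are gone and added lipid restores them, you have a strong case for lipid. Protein is favored only if sensitive assays are negative and the volumes are fixed and match a domain. Until you know, describe any fusing bumps as putative co-purified lipid clusters.

Hold the bead comparison until both r values are low and alike, preferably under the number of binding sites. Include unwashed protein to see whether stripping shifts affinity. Preloaded helices could hide part of the mutant's defect, but this has not been demonstrated.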